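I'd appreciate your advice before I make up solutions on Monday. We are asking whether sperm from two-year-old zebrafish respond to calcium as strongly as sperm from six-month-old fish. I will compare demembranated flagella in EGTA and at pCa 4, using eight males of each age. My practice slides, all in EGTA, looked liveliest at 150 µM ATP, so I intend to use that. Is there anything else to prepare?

Spend one spare sample on choosing ATP in calcium. Higher ATP gives livelier beats but fewer beating sperm, and your 150 µM could leave nothing to trace at pCa 4. EGTA practice slides would miss that.

Run 50, 100, 150 and 200 µM in both solutions, always adding 50 µM ADP for more consistent frequencies. Support for the exact cutoff is slim, so count active cells yourself. Keep whichever concentration gives the highest proportion beating steadily in calcium, likely the lowest, and accept the slower beat for both ages and both solutions.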